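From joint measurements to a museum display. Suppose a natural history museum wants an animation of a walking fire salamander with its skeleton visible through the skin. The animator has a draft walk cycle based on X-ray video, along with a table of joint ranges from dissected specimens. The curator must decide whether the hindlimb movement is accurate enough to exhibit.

Such ranges come from hand-moving ligament-only joints, whereas walking angles come from fitting bones to video of another animal. For at least one fire salamander, walking hip extension reads about 20° beyond the pooled range, whether through real movement or measurement offset. Trimming the animation could therefore spoil a normal walk.

Have someone independently repeat the pelvic registration and any video fitting for the disputed and nearest cadaver poses. Disregard an excess within repeat error. If it persists, try comparison with living animals' full strides. Until then, the curator should keep the draft and leave the limits unchanged.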